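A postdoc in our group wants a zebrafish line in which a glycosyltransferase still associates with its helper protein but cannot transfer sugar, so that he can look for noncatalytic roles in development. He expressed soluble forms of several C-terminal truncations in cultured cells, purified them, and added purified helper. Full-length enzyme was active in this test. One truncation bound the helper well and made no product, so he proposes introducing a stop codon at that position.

Going ahead now could produce a supposedly inactive allele that works in the fish, and normal embryos would then be misread as proof that catalysis is unnecessary. In the animal, the enzyme is made with its helper present. If the helper prevents aggregation during synthesis, the truncation may function there despite failing when mixed. Neither binding nor the full-length control excludes this.

Before editing, he should co-express the truncation with the helper, alongside full length and an active-site mutant. He should capture each through a tag at the mature enzyme's N-terminus, remove aggregates by size exclusion, and quantify both subunits. He can then assay equal amounts of enzyme with helper added to saturation, include a helper-only blank, and compare both preparation routes, each relative to its full-length sample.

Even partial rescue disqualifies the allele. Inactivity by both routes, in a soluble and unaggregated complex, keeps it as a candidate. Such rescue has little documentation, and purified proteins cannot settle what happens in an embryo, so he should also measure activity in the resulting fish.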